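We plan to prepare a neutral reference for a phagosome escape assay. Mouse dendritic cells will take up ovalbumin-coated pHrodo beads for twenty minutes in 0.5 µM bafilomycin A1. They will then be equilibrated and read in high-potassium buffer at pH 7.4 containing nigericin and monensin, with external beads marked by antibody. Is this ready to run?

A drug-treated sample is defining zero here, which is risky whenever surviving activity can build up an effect. In dendritic cells, this dose can leave mild acidity, probably enough for escape that ammonium chloride stops. Findings vary between labs, so claiming more than "strong acidification is not required" takes your own pH measurements and a second neutraliser.

However, leftover pumping needs a membrane that can hold a proton gradient. Your ionophores collapse that gradient, so the buffer sets the pH whatever the pump retains. Run the reference as drafted.

1. Load the beads for twenty minutes in bafilomycin.
2. Stain external beads on ice.
3. Equilibrate the cells in the ionophore buffer.
4. Read them in that buffer, and use the signal as your pH 7.4 reference.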